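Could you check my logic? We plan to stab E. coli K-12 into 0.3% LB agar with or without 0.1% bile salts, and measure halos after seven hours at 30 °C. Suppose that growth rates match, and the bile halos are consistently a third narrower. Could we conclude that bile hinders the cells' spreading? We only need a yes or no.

Your additive goes into the material that turns movement into a measurement. A treatment that alters such a step can imitate a biological response, provided that it pushes the reading in the direction observed.

Bile salts can soften 0.3% agar even at 0.1%, and a weaker gel probably lets swimmers travel farther. Wider halos would therefore be ambiguous. Yours would be narrower, so softening could have hidden part of the decrease, but wouldn't explain it.

So yes, you could. There's no need to pre-expose cells and use bile-free plates, which might lose a response that fades after washing. Run the plates as planned, and report that bile reduces spreading.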